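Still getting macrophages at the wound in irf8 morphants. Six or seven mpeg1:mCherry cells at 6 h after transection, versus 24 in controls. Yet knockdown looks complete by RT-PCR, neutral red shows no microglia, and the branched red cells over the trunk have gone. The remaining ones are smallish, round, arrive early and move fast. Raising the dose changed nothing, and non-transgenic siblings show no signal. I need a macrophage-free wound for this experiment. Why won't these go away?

They are probably neutrophils, some of which are labelled by the common mpeg1:mCherry allele, gl23. Their number, shape, speed and early arrival fit, and irf8 loss diverts progenitors towards neutrophils, so more morpholino won't remove them.

Inject embryos from a cross to mpx:GFP and look for both colours filling the same cell in single slices, or run mpx and mfap4 HCR at six hours, including controls. If the red cells are all evenly green, or express mpx without mfap4, your wound is already macrophage-free, and you can return to the lowest effective dose.

If they instead express mfap4 without neutrophil markers, they are likely residual immature macrophages. Inject clodronate liposomes intravenously a day before cutting.

Either way, irf8 morphants have excess neutrophils, so confirm your main result with clodronate alone. Check depletion at your final time point too, as macrophages gradually return.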